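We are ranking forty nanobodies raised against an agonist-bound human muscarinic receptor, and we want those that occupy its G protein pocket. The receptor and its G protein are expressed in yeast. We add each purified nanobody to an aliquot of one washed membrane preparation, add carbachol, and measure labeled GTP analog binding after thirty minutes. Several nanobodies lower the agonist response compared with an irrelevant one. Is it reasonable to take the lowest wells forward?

Yes, take the lowest wells forward. The direction of such a screen becomes uncertain when a nanobody is coexpressed with the receptor in living cells for many hours. A stabilizer can then apparently help more receptor reach the surface, sometimes enough to outweigh competition with G protein and raise the signal.

Your nanobodies are added as purified proteins to aliquots of the same washed membranes. Receptor synthesis and trafficking ended before the two ever met, so each well starts with the same amount of receptor and cannot gain more. A binder that excludes G protein should lower the response.

Subtract nonspecific binding, then calculate the agonist-stimulated increment for each nanobody and divide it by the increment for the irrelevant control. Rank from the lowest ratio upward, and repeat the best candidates as concentration series with matched buffer. Test them against an unrelated receptor to exclude direct effects on the G protein or the assay. Finally, look for increased agonist affinity, because inhibition alone does not establish a preference for the active state.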